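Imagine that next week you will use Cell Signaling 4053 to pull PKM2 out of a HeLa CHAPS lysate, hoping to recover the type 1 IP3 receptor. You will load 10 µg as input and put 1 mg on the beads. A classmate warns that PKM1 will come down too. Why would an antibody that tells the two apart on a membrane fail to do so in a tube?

Look at the amounts. Your beads meet a hundred times more lysate than your input lane holds, under different binding conditions, so the blot was never an equivalent test.

This antibody does bring down PKM1 and IP3 receptors, and it does so without PKM2. It probably recognizes residues the isoforms share. Why the blot stays clean is less certain. Folding might matter, or weak binding might become visible only after enrichment.

You can design the experiment without settling that. IgG misses this capture, and a PKM1 band from wild-type cells could also reflect mixed oligomers with PKM2. You need PKM2-knockout lysate. Run antibody and IgG pulldowns from both lysates, and probe inputs and eluates for the receptor and each isoform on duplicate membranes. Check whether the knockout has more PKM1, which may magnify its capture.

Receptor that stays above IgG in the knockout leaves the isoform open. Write "PKM2 partner" only when the knockout still contains the receptor but its pulldown no longer does.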